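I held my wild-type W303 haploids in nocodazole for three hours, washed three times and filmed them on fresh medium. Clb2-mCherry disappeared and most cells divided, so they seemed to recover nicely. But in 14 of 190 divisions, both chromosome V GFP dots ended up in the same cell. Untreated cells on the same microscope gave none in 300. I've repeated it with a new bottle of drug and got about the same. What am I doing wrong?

Probably nothing. Nocodazole washout itself causes missegregation, even in wild type, and the likeliest reason is checkpoint slippage. Reattachment is slow, and the arrest probably weakens as unattached kinetochores become fewer, so many cells enter anaphase before the last one attaches. Clb2 loss shows only that the APC/C became active, and slipping cells still divide. Sisters can also attach to the same pole as the spindle reforms and escape correction.

Your 7% is plausible but costly: if all sixteen chromosomes behaved that way independently, about 70% of divisions would go wrong. I would check these in order:

1. Confirm the scoring. Use full z-stacks, follow both dots through cytokinesis, and add a pole marker such as Spc42. Both poles in one cell indicates a mispositioned spindle.
2. Film Mad2-GFP with Clb2-mCherry in a strain without the GFP dots. A Mad2 focus remaining when Clb2 starts to fall indicates slippage.
3. Compare arrests of 90, 120 and 180 minutes, and use the shortest giving about 90% large buds. Exclude cells that lose Clb2 or rebud before washing, though others can slip afterwards.
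4. Improve the washout, since residual drug disturbs attachment. Filter, rinse with ten volumes of warm medium, and use a clean flask.
5. Release a parallel sample without filming and fix it after anaphase. Fewer errors there would implicate the imaging conditions.

Also plate equal cell numbers before and after arrest, because widespread missegregation should clearly reduce haploid viability.

If you only need synchrony, switch to alpha factor (for MATa cells) or Cdc20 depletion. If you are studying recovery, treat the confirmed rate as your wild-type baseline.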